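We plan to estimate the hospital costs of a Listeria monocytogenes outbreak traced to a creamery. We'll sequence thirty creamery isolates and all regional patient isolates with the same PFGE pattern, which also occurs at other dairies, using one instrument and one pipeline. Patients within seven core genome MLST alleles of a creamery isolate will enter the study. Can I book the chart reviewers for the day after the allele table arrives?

Differences between laboratories would be the usual concern, but your single instrument and pipeline dispose of that. What affects your schedule is that you are defining a family by resemblance when it may have close cousins elsewhere. Each descendant of a source collects its own mutations, so two true members can end up further apart than either is from an outsider that has changed little.

Your cousins would be the strains at the other dairies. A patient infected by one could pass the seven-allele rule, and that hospital bill would inflate your total. Tightening the rule could drop real cases, and UPGMA clustering can make the same wrong inclusion because it joins the nearest profiles first.

Enrol patients by clade, however convincing their distances look. Add known unrelated isolates with that PFGE pattern, plus an outgroup of the same sequence type with a different pattern. Combine assembly-based and assembly-free allele calls, ignore missing loci pairwise, and root a neighbor-joining tree on the outgroup. Provisionally accept patients in the clade holding the creamery isolates and the epidemiologically linked cases, checking that the unrelated isolates fall outside it. This tree isn't guaranteed to be right, so confirm it with whole-genome MLST or SNPs and compare it with the exposure records. Book your reviewers for after that confirmation.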